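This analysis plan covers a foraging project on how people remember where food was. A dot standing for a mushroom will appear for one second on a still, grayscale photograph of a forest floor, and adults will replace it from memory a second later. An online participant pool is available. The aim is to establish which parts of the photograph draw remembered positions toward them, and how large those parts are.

A quick fit of a few attracting points would misrepresent these regions. Recall in natural scenes gathers in graded clusters that even 20 points capture poorly. We will therefore use serial reproduction, starting about 500 chains at uniformly random positions and passing each response to someone new to that chain for about 20 iterations. Once the distribution stops changing, we will smooth the final positions with a Gaussian kernel of 0.04 of image size. Peak counts depend on smoothing, so any count will carry that width and the viewing time. The full density will be our primary outcome.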